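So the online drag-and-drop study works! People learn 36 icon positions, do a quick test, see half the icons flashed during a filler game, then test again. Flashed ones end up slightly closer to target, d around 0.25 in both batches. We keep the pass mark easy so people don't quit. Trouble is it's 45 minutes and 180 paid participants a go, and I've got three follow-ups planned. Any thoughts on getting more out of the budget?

First, try rescoring your data as drift, the distance between each icon's first and final test placements. An easy pass mark leaves people with slightly wrong locations, which the flashes presumably reactivate. Distance from target can hide that stabilisation, even adjusted for baseline, because it ignores direction. A gain isn't guaranteed, but raising d from 0.25 to 0.35 would roughly halve your sample.

Drop wild first-test guesses and check, with conditions pooled, that drift is smaller than final error for most people. Stick with error if it isn't, if the first test gave feedback, or if accuracy is your question.

With 18 icons per condition, a few guesses can swamp a small benefit, so try log distances in an item-level mixed model, adjusting for first-test error. Choose the analysis on one batch, check it on the other, then preregister it. Report both scores, since stable memories can be wrong.

Poor learners may benefit too, so only end the session after the first test for those near chance, and pay them for that portion. Repeating only missed icons during training should improve learning without driving people away. Assign flashed and unflashed icons from pairs matched on first-test error, and consider two final placements per icon to average out noise.

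Next, check where the 45 minutes go. Trim instructions and surplus training first, and pilot any shorter filler, since the delay may matter to the effect.

If the follow-ups are variations on the flashing, they could share one unflashed baseline in a combined study, though you'd need more icons. Simulate that first, because detecting a halving of your effect takes roughly four times the sample. Two studies with strong contrasts may be a better buy than three subtle ones.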